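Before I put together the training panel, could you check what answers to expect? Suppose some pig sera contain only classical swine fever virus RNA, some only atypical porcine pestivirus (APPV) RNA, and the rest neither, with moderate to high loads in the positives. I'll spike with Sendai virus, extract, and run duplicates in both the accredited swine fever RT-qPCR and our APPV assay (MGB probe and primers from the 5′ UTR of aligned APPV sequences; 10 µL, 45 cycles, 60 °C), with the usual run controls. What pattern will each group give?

Let's start with what the sera contain that a clean negative control doesn't, namely another pestivirus. Both assays may target the 5′ UTR, so could each amplify the wrong RNA? We would need both primers and the probe to bind well enough to give a curve. APPV is very distant from classical swine fever virus, much more so than the ruminant pestiviruses that a swine fever assay must already distinguish, and an MGB probe at 60 °C tolerates mismatches poorly. Even with high loads and 45 cycles, cross-detection is unlikely.

Serum also brings inhibitors and extraction losses that amplification controls don't share. Sendai passes through the same extraction, and although it won't track either target exactly, we would need a large, selective loss to hide a moderate or high load. That is also unlikely.

So we expect swine fever sera to be positive in both swine fever wells and negative for APPV, APPV sera to show the reverse, and the remaining sera to be negative in both assays. Sendai should be detected within its acceptance range in every extract, with positive run controls amplifying and negative ones staying flat.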